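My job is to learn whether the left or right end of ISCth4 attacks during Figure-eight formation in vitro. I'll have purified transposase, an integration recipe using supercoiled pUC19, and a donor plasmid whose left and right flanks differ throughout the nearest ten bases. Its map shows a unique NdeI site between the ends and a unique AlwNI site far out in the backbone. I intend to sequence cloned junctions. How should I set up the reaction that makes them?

Ambiguous spacers are the obvious hazard, but these flanks differ enough for me to assign a 6–8 base spacer to either side.

Before that, I need junctions, and my only recipe is for a different step. Joining two ends and inserting them elsewhere are separate tasks, and a DNA conformation that assists one can frustrate the other. I shouldn't inherit that choice without thinking.

Copying the recipe would mean supercoiled donor. For ISCth4 the preferences run in opposite directions: integration is faster with supercoiled target, whereas junctions show up only with linearized donor. The proposed reason, that supercoiling hampers the necessary bend, is still a guess, and only one construct supports the observation. Even so, intact plasmid would probably leave me with no band, or with stray products to sequence.

I'll open the donor with AlwNI and purify it before it meets the enzyme. NdeI is the wrong choice because it would sever the transposon, while the backbone cut preserves the element and both flanks. Linear donor with 0.5 micromolar transposase will be my main reaction, sampled at several times. Equal supercoiled donor, digested after stopping, will be the comparison, with one-ended linear donor and no protein as controls. Then I'll amplify outward through the ends and screen a few dozen clones from the linear reaction, since perhaps only a third will be junctions. Whichever end's flank supplied a spacer is the end that was attacked.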